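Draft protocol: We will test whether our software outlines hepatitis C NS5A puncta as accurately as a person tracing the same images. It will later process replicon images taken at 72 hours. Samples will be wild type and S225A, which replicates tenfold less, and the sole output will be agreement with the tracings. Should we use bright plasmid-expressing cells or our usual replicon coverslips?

Comments: These samples differ in overall activity, which can change appearance by itself. That misleads when the appearance is attributed to a particular residue, so a claim about S225A localization would need equally impaired, unrelated mutants.

Here, however, each image is compared with its own tracing. Low replication may well affect the pattern, but the pattern's origin cannot alter whether the outlines agree. No matched mutants are needed. Reports are mixed on whether plasmids reproduce replicon patterns, so check performance on the material you will really use.

1. Use the usual replicon coverslips.
2. Trace randomly chosen positive cells.
3. Score agreement separately for wild type and mutant.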